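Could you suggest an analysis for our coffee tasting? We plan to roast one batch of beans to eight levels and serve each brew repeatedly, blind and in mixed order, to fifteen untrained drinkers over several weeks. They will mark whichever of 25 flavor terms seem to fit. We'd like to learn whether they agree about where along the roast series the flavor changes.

Measure agreement both on the terms and on each drinker's distances between roasts, and test the two against chance. In electrically evoked touch, people mark the same change with different words, so correlating words can hide much of their agreement. Whether distances help with flavor needs checking in your data.

Make a roast-by-term table of selection proportions for each drinker. For every two roasts, square the differences in proportions, sum over terms, and take the square root. Correlate the 28 unique distances between drinkers using Pearson's r. A move from "nutty" to "smoky" can then match one from "malty" to "burnt," which subtracting each term's baseline cannot achieve.

Correlate the term proportions too, then recompute both measures with roast labels shuffled, overall and within any clusters, such as light and dark. If terms do equally well, use either measure. If neither beats shuffling, examine split-half reliability. If distances beat terms and chance only overall, report a common dividing point. If they also win within clusters, report agreement on the finer roast steps.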